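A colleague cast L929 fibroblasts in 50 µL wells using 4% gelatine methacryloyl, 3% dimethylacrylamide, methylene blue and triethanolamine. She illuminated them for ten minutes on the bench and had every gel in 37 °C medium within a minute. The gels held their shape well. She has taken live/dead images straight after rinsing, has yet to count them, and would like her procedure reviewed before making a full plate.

Those images record only the cells that died early in an exposure that continued after the lamp went off. A ten-minute cure can leave roughly four fifths of the double bonds unreacted. Her prompt transfer thus warmed cells amid free dimethylacrylamide, which is much more toxic when warm, and further deaths may appear tomorrow.

The essential revision is to hold the gels at 4 °C throughout curing and washing. She should reduce the monomer to 2% or less, cast fresh cells in cooled ink into chilled wells, and illuminate in a refrigerated enclosure. Each gel then needs one or two cold washes of ten minutes in 3 mL, followed by a medium change, before reaching 37 °C.

She should confirm that a cell-free gel stays intact for an hour in the incubator. Chilling may also raise stiffness, so she should time it identically and measure gels from both procedures. As the evidence for protection is narrow, she should count both on days 0, 1 and 7 before scaling up.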